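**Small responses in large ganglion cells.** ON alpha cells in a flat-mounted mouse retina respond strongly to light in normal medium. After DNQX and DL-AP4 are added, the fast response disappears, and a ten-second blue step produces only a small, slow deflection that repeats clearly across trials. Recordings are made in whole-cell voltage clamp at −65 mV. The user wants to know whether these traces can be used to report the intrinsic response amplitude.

**Assessment.** They can. Small melanopsin currents are expected in these cells.

Blockers cause missed cells when detection depends on spikes. Deprived of synaptic drive, a weak current may stay below threshold and leave an extracellular electrode with nothing to record. In that setting, one first compares cone-matched, rod-saturating spectra of differing melanopsin strength without drugs, then accepts cells positive in either assay. Voltage clamp measures the current directly, so spike threshold plays no part and the extra comparison is unnecessary.

**Action.** Continue with the blockers. Allow dark recovery between steps, subtract the pre-stimulus holding current, average the repeats, and measure the inward current in a window fixed in advance. Exclude recordings with unstable leak or series resistance as usual. Report the amplitude with the holding potential, irradiance, and adaptation state.

**Verification.** Reports on weak melanopsin responses are not consistent between laboratories, so establish your own detection limit by applying the same measurement to sweeps without light. Melanopsin-knockout tissue, if available, provides a check on specificity.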